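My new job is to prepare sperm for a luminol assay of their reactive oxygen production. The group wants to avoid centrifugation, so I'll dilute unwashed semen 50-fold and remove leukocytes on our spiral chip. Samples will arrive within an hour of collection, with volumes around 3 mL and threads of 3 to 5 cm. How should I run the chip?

I'd be asking a size sorter to work with the original secretion still present. Thinning a secretion needn't eliminate its gel, and anything that collects in one part of a channel may dislodge one particle stream while sparing another.

At these thread lengths, the vulnerable stream is the leukocyte-sized one. It moves toward the sperm outlet, probably displaced by gel, while sperm emerge as usual. Leukocytes can produce far more oxidant than sperm, so I'd risk crediting their signal to the wrong cells.

I must budget a pass or two just for conditioning the fluid, and expect purification only after that. I'll start with 50 mL and four passes at our washed-cell setting, keeping the outer output each time, after checking that the rig holds back less than 3 mL. Practice runs with fluorescent 10-µm beads should show the stream returning inward. I'll also count actual leukocytes after every pass, and dilute further if focusing doesn't recover.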